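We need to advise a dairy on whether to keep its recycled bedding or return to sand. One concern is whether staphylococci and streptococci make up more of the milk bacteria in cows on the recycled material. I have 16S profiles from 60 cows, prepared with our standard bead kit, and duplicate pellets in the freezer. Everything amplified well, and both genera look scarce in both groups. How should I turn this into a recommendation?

Re-extract before advising them. Without enzymes, even aggressive beating can make those two genera look scarce and reduce Shannon diversity despite good amplification.

Treat the duplicates with mutanolysin and lysozyme for 30 minutes, follow with 30 minutes of proteinase K, then beat and column-purify. Choose the intensity first by running a whole-cell reference containing your two genera, Corynebacterium and Gram-negatives both gently and hard. The setting nearest its true composition wins, and that may be the gentler one.

This bias isn't found everywhere, so confirm it using replicates with and without digestion, then redo the bedding comparison.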